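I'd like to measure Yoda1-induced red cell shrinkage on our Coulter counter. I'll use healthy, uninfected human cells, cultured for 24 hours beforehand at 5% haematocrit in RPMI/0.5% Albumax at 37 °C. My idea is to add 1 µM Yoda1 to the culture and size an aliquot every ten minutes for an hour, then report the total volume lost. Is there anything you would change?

Yes, run it much longer. Despite calcium and shape changes within minutes, these cultures need about 6 hours to dehydrate detectably. Sizing could conceivably reveal a slight earlier change, but one hour won't give you the total. Test your drug and counter on fresh, washed cells in saline with 2 mM calcium, where 1 µM Yoda1 causes dehydration within 30 minutes at 37 °C. Should you assay cell function too, size an aliquot at that same time. Add 6- and 24-hour measurements, each with its own DMSO control, and report the volume loss at those times.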